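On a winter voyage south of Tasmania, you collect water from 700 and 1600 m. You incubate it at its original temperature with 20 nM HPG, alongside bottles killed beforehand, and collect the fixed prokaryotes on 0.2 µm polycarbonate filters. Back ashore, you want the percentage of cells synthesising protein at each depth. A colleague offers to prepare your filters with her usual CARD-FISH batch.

**Should your filters join her agarose dip?**
They should wait until you have clicked the dye on. Otherwise, expect about twice the background, which buries weakly labelled cells.

**Will her standard fluorescent azide do?**
No, it could halve your active percentage, even with extra copper. Click with 5–10 µM picolyl azide, which reacts more efficiently.

**What if the positives still look faint?**
Move them onto glass by drying the filter face down on 3% gelatine and lifting it off. This removes roughly two thirds of the background. Confirm that the cells transferred.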